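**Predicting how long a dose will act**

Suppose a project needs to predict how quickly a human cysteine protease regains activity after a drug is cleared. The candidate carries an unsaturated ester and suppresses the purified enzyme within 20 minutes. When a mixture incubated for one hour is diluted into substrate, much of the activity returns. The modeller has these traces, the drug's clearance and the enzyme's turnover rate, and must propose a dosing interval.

The prediction depends first on whether the enzyme can still escape after hours of exposure. Weak electrophiles may bind tightly within minutes while becoming irreversible far more slowly. Since the enzyme is already silent during that last step, even five half-lives taken from a progress curve may end too early.

Measure escape at two exposure times. Hold enzyme with excess compound, for example 100 nM with 500 nM, for 1 hour and for 12 hours. Prepare vehicle, reversible and irreversible controls for each duration, as an untreated protease may lose a third or more of its activity overnight. Dilute 100-fold into substrate at about five times Km, and calculate R = final rate/rate of the equally aged vehicle control.

Substantial, unchanged R supports a model based on dissociation over that period. If R approaches zero, provisionally include irreversible inactivation, after which activity must be replaced by new enzyme. Seek confirmation by mass spectrometry, since the slow chemical step is only inferred. Twelve hours is a starting point that requires stable reagents, so add time points if recovery is still declining.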